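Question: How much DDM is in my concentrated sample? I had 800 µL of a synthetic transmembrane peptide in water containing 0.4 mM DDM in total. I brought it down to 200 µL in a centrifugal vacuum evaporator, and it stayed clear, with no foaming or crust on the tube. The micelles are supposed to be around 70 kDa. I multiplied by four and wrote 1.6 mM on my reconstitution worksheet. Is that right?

Best answer: Yes, 1.6 mM is right. Multiplying by the fold concentration becomes unreliable when liquid leaves through an ultrafiltration membrane. There, retention depends on the device and starting concentration, and comparing micelle mass with the cutoff won't predict it. Dilute DDM can pass almost freely through 50 kDa polyethersulfone, yet build up over 50 kDa regenerated cellulose.

You used an evaporator, though, and DDM isn't volatile. Only water left the tube, so all 0.32 µmol remains. Use 0.4 mM × 800/200 = 1.6 mM total DDM and carry on.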